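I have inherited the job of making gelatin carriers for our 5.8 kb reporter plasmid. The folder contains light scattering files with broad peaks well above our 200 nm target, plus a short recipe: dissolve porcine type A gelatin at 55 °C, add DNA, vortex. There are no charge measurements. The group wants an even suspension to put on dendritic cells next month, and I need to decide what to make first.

Broad peaks at large diameters can arise when gelatin captures DNA while still hot, and this recipe has no cooling step. I would have guessed that loose, hot coils wrap a plasmid best, yet mixing at 55 °C makes particles over twice as big as mixing at 37 °C. Perhaps compact packing needs the helices gelatin loses above roughly 40 °C. That is only a hypothesis, but temperature is my first correction.

I will still dissolve at 55 °C, using purified water near pH 6 with no added salt. Then I will equilibrate the gelatin and a 100 µg/mL plasmid stock at 37 °C, checking with a thermometer in a matching tube of water.

My gelatin concentration must equal the mass ratio times the DNA concentration, so covering 20:1 through 100:1 means 2 through 10 mg/mL. For each, I will add 250 µL of DNA to 250 µL of gelatin and vortex at maximum for a minute.

Charge could also explain the old files, since nearly neutral complexes clump. I will therefore record zeta potential alongside diameter and polydispersity, locate neutrality, and take a ratio slightly to one side that gives 150–200 nm and an index near 0.2. I cannot assume anything about the gap between two good ratios.

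These particles must face medium, and here I do want heat. After assembly I will run four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. This probably gels the existing complexes, and it spares me a crosslinker that could bond to the DNA.

Cycling has little evidence behind it, and none beyond 30:1. I will count cycled and uncycled samples by nanoparticle tracking before and after four hours in medium at 37 °C, expecting better survival with cycling but substantial losses either way. If we change gelatin or buffer, I will screen temperature and ratio again.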